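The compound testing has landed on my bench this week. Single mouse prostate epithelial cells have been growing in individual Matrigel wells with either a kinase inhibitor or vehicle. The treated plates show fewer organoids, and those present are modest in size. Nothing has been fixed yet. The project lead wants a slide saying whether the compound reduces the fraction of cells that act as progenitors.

An inhibitor that only slows growth could push clones out of sight, and I would wrongly count them as lost progenitors. I don't know how often that happens here, so the wells showing nothing matter most.

I'll harvest all wells in both arms separately, wash out the compound, and reseed each under drug-free colony conditions. One panel will show frequency, meaning the proportion of original wells that give colonies. Another will show output per positive clone, meaning colonies divided by the portion reseeded. Together they will separate fewer productive clones from smaller yields.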